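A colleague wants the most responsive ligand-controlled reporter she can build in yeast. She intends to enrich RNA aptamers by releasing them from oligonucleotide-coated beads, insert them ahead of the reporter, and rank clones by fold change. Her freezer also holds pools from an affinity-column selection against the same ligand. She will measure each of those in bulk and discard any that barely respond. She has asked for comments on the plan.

A quick bulk reading could label a pool worthless when it contains her best switch. One responsive clone among many inactive ones hardly moves the average.

With doxycycline aptamers in yeast, at least one library behaves just this way. Capture-SELEX supplies far more switches, yet a much stronger one is found in a nearly inactive late column pool. It anneals poorly to the capture oligonucleotide, the likely reason capture leaves it rare. Her library may differ, but the pools are already made.

She should presort for expression without ligand, then assay about 100 individual clones from each late pool, with and without ligand. Sequencing the hits will reveal repeats.

A fresh column selection needs more justification. She should load equal amounts of two labelled RNAs on separate bead portions: a known aptamer whose fold pairs up her docking sequence, and a good capturer. Much poorer retention of the first would make a new column worth trying.

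My recommendation is to proceed with capture, keep the frozen pools, and screen the late ones clone by clone.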